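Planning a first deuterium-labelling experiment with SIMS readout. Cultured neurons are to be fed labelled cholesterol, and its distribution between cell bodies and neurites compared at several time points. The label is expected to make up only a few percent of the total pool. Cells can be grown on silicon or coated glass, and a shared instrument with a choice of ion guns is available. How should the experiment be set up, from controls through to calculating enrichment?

I would use cholesterol-d7, grow the cells on polylysine-coated silicon, and image with Bi3+ in positive mode. The seven-dalton shift clears the natural isotope peaks, so you can compare m/z 376.40 with native 369.35.

1. Include unlabelled cells for background, a carrier-only control, a zero-time dip, and cell-free coated chips exposed to label, since cholesterol sticks to surfaces.

2. Dry down standards containing 0, 1, 2, 5 and 10% label, ideally in a lipid extract, to check linearity and response.

3. Pilot about 5 to 10 µM label complexed with methyl-beta-cyclodextrin, checking neurite health because the carrier also extracts cholesterol. Lipoprotein delivery is better if physiological uptake is the question. Try a one-hour pulse and chases of 0, 2, 6 and 24 hours in at least three independent cultures. Bath labelling reaches both compartments, so use compartmented chambers to demonstrate transport.

4. Rinse for a few seconds in 150 mM ammonium formate, plunge freeze and avoid solvents. Analyse frozen if possible, since cholesterol migrates on warming. Otherwise, freeze-dry and keep time under vacuum short and consistent.

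5. Aim for 0.5 to 1 µm resolution, using delayed extraction if available to retain mass resolution, and stay near 1e12 ions/cm². Larger cluster beams are an option if counts are limiting and you can pool separate neurite fields. Argon clusters fragment cholesterol less but do not necessarily give more counts, so try water clusters or C60 too if available. The best beam depends on the sample, so compare them on spare cultures at matched dose.

6. Draw regions from optical or m/z 184 images and sum raw, dead-time-corrected counts. Enrichment is L/(L + U), where L is the background-subtracted 376 signal and U is the 369 signal. Correct it against your standards and treat cultures as the replicates.

Counts will be the main constraint. For 10% relative precision you need at least 100 labelled counts, or about 3,300 in total at 3% enrichment, so pool neurites and pilot this first. Check bulk enrichment by GC-MS in sister cultures, remembering that SIMS samples mainly the surface. If neurites remain too dim, NanoSIMS offers finer resolution but tracks only the isotope.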